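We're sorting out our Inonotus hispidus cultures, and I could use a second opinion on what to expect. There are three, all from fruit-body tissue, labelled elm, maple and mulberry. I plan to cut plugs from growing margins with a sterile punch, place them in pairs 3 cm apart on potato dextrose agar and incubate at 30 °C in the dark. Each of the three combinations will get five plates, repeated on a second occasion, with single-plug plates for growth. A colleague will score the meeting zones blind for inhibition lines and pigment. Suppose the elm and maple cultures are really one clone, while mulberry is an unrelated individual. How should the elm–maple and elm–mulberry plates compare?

Cultures taken from fruit-body tissue normally carry the genotype of the parent mycelium, so these pairings test somatic incompatibility rather than mating. Genetically identical mycelia can fuse and grow as one, whereas unrelated individuals usually reject each other after fusion, leaving a visible boundary.

The main question is whether the conditions could draw such a boundary regardless of identity. Inonotus hispidus readily makes yellow-brown phenolic pigments, and sugar-rich potato dextrose agar supports that as well as growth. Two approaching fronts also deplete the same strip of agar, which can leave a faint seam. To spoil the comparison, however, these effects would have to produce a persistent, sharply localised barrier between identical mycelia as strong as true rejection. General browning with age is much likelier, and the single-plug plates will show its extent. Elm–elm pairings would be a cheap way to show the scorer exactly what a self junction looks like.

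The handling offers little else to worry about. The punch wounds hyphae and may brown the plug edges, but the colonies meet about 1.5 cm away, on fresh growth. Plugs from growing margins carry little stale medium or old pigment. Darkness avoids light-stimulated pigmentation, and 30 °C suits this warmth-tolerant fungus, provided the plates do not dry out. None of these steps should create or abolish self-recognition.

The elm–maple plates should therefore merge into a continuous mat, with at most a faint seam and no persistent inhibition line or distinct pigment band. The elm–mulberry plates should develop a clear demarcation, probably a sparse zone or ridge with brown pigment, often best seen from underneath and strengthening for a week or two after contact. Maple–mulberry should look the same. That pattern would support elm and maple being one clone, although merging alone strictly shows somatic compatibility, which close relatives can also share.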